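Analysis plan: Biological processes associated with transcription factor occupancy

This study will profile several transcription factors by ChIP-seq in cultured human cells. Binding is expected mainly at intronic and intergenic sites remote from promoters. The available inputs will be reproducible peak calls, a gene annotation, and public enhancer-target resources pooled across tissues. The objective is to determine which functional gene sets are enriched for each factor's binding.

Every peak will receive a gene. Those within 5 kb of a transcription start site will take the nearest one. Distal peaks in linked enhancers will take the supported targets, which proximity can overlook. All others will default to the nearest start site, because link resources are too sparse to improve on proximity when unlinked peaks are excluded. Enhancers will retain their original limits, as extension to 1 kb is generally counterproductive. Enrichment will be tested with Poly-Enrich at FDR < 0.05, adjusting for assigned locus length. Individual assignments will be considered provisional.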